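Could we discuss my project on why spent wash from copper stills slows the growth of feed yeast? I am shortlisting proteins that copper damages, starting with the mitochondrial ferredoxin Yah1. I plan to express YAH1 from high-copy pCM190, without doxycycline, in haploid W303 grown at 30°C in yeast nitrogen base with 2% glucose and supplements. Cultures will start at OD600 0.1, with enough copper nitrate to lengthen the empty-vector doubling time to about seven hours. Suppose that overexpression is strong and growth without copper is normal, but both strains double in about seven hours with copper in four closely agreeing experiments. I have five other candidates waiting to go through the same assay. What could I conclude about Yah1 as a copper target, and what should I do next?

The tempting reading is that Yah1 is not a copper target, so consider how a real target could give your result.

Failed expression is excluded by your premise, and normal growth without copper argues against a burden that cancels a benefit. Four closely agreeing experiments make a large missed rescue unlikely. A seven-hour doubling time also leaves plenty of room for improvement in cells that are still growing.

What survives is the logic of the assay. Extra protein rescues growth only if it supplies extra activity and that activity is limiting. Yah1 needs an iron-sulfur cluster, so strong expression need not yield more working ferredoxin if copper disrupts cluster supply or attacks the additional protein. Copper could also damage Yah1 alongside other enzymes, such as the iron-sulfur dehydratases of amino acid synthesis, which would keep growth slow even with Yah1 restored. Neither possibility is established, but nothing you describe excludes them, and similar ambiguity could affect your other five candidates.

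Lowering Yah1 asks a different question, because a target with little spare capacity should make cells more vulnerable even when a surplus cannot protect them. Adding doxycycline to your present strain would not achieve this, since chromosomal YAH1 remains, and you cannot simply delete this essential gene.

I would conclude confidently that extra Yah1 is insufficient to relieve copper inhibition under these conditions, while leaving its status as a target unresolved. Run the other five as a screen for rescue, but keep Yah1 shortlisted and test partial depletion by placing its chromosomal copy under a repressible promoter. Choose a level that barely affects copper-free growth. If Yah1 is an important target, I would expect disproportionate copper sensitivity, with moderate confidence, although that would implicate its pathway without proving direct damage.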